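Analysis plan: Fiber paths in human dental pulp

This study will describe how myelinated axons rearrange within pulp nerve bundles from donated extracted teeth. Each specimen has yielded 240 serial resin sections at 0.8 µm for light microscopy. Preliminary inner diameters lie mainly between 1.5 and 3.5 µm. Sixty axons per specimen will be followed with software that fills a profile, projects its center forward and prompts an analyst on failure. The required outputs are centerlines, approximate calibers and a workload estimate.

Sampling. Every section will be traced, provided that diameters calculated as d = 2√(inner area/π) confirm many axons below 4 µm. Such narrow profiles readily shift away from a projected seed, and the extra failures at wider spacing outweigh the images saved. Doubling or tripling the interval is expected to raise total corrections by roughly a third to a half. Tilt-based margins will not justify omissions, because they ignore irregular shape and misalignment.

Calibration. Because support for this expectation is limited, one short segment will be traced at 0.8, 1.6 and 2.4 µm using a single size-representative axon set. Any change in sampling will depend on total stops over that segment. Projected corrections per specimen will equal 60 × images × the corresponding stop rate.

Tracing and review. Aligned images will remain in grayscale, with approximately ten pixels spanning an axon. Analysts will circle unfillable profiles manually and review all traces for jumps, abrupt area changes relative to the axon's mean, and capture by spaces between sheaths.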